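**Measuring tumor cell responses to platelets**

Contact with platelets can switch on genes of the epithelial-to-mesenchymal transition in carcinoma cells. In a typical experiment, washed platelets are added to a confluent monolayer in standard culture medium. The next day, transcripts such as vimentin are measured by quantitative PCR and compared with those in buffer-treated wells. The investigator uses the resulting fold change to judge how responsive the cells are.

This comparison can understate responsiveness. Calcium in the medium probably allows platelets to activate before meeting the monolayer, and chelating most of it can strengthen induction. Try chelation before withdrawing serum, adding more platelets or using thrombin, which bypasses activation by the tumor cells.

Refresh the medium, add EGTA, and follow immediately with platelets at about 2 × 10⁷/mL. Rinse and extract RNA after 18–20 hours.

The EGTA concentration is decisive. Begin roughly equimolar with calcium, which means 2 mM for DMEM. Above about 3 mM, the response may virtually disappear. Cross a series of 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and TGF-β (20 ng/mL). Adopt the concentration that maximizes platelet-induced expression while preserving attachment, basal expression and the TGF-β response.

The evidence is limited and the mechanism is inferred, so confirm the benefit against wells without EGTA. Media containing less calcium need a lower series. Chelation may also confound experiments on aggregation or cell junctions, both of which depend on calcium.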